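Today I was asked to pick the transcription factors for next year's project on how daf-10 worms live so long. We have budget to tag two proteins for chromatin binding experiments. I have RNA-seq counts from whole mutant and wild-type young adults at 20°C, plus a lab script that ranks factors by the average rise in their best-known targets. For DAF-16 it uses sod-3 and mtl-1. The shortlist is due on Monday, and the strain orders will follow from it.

Most of what daf-10 young adults share with the daf-2 expression pattern is a decrease in DAF-16-repressed genes. The script's two markers are not induced in these animals, so it could discard a factor that their longevity largely requires. I need to repair the ranking before we spend anything.

I will split the changed genes by direction, then test the lowered set against repressed targets and the raised set against induced targets, using several independent DAF-16 lists. With n changed genes, K targets and N measured genes, chance predicts an overlap of nK/N, and a hypergeometric test assesses any excess. Enrichment on the lowered side alone keeps DAF-16 on my shortlist.

I will check DAF-12 and pathogen-response lists too, but retain shared genes such as dod-24, since removing them could erase the signal. To assign them, I will compare the daf-10 effect in wild-type, daf-16 null and daf-12 null backgrounds.

Finally, the orders should rest on lifespan genetics. DAF-12 may rank well because it controls some of these transcripts, yet daf-10 longevity does not need it.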